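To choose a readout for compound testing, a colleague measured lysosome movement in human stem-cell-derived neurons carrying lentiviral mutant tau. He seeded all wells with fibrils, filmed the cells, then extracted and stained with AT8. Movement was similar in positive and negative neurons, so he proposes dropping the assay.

Using extracted, AT8-negative neighbours as controls is customary, but they may be affected too. Extraction can mask widespread seed-induced staining in P301S transgenic neurons, although evidence is scant and labs' results vary. Check these human cells by comparing neighbours' lysosome movement with unseeded tau-expressing wells. Also pilot unextracted AT8 with and without seeds. If it discriminates, classify unextracted and count early pathology separately. If lentiviral expression makes it high everywhere, identify inclusions with MC1, pFTAA or extraction and forgo the early category.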